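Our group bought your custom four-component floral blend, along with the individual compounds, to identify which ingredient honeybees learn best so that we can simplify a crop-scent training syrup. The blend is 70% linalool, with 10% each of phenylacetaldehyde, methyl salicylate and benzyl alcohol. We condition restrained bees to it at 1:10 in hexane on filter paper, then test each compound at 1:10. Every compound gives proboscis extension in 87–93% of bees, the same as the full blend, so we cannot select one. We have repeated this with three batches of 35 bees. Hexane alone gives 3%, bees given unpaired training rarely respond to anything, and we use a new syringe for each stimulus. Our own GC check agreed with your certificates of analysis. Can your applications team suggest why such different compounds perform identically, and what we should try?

Your test is most likely saturated. At 1:10, even a weakly learned component can trigger extension, and the actual training doses (7% linalool, 1% for the others) can hide differences too. Your controls argue against contamination.

- Keep training unchanged, then test every compound at 1:100, 1:1,000 and 1:10,000, using separate groups and balanced compound order. Start with 1:1,000, tenfold below your weakest training dose. The best dilution may vary, so compare compounds where responses average about 50%.

- Check that separate bees can learn and discriminate each compound at that dilution, so poor detection isn't mistaken for poor learning.

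- Include the blend and a novel odour at each dilution. Strong novel odour responses indicate generalisation, in which case add an unrewarded second odour during training.

Linalool may lead because it dominates this blend, so retest if you change the ratios.

If they still tie, train on each compound and test with the blend or crop flowers, which best matches your application. Should several transfer equally well, choose on cost and stability in syrup.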